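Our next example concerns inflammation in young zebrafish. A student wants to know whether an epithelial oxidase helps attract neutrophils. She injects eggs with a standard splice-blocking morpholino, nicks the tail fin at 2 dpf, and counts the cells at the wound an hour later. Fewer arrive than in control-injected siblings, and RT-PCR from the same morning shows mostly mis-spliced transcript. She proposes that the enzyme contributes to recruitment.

An experienced fish biologist looks first at the age, and these animals are two days old. That falls comfortably within the working life of an injected morpholino, as her RT-PCR confirms.

When would we worry? Suppose she were challenging the gut at seven days. By then the injected dose would be largely spent, and a normal response would tell her little. She could instead put ordinary oligo in the water at 20 µM, a day ahead and throughout the challenge, and obtain partial knockdown in the mid-intestinal cells that engulf swallowed fluid. That route depends on those particular cells, and gives us no reason to expect delivery to a fin.

So her injection was the right choice, and we read the result in the normal way. She should count total neutrophils, to make sure the embryos do not simply have fewer, and check that development is on schedule. Then she should reproduce the effect with an independent oligo, a rescue or a mutant. If those checks hold, her conclusion is well supported.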